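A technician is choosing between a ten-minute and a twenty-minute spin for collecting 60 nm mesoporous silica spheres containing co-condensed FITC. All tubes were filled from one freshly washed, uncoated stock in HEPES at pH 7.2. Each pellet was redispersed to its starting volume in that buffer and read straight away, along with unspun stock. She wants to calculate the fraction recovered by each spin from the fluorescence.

Start with how a reading arises. In a dilute suspension, the signal is F = B + kC, where B is the blank, C is silica concentration and k is the signal per unit concentration. For two samples, it follows that

(F₁ − B)/(F₂ − B) = (k₁/k₂)(C₁/C₂).

A signal ratio is therefore a concentration ratio only when the two values of k agree.

They can disagree badly when one sample carries adsorbed PEG-PEI, which can dim this kind of silica roughly 5- to 20-fold in neutral buffer despite making its surface positive. That range is tentative, and such a comparison calls for measuring each formulation's brightness and digesting samples in alkali alongside their own standards.

Here, every tube contains the same uncoated stock in the same buffer. Spin time changes how many particles are collected, while the dye's surroundings stay the same. Thus k cancels, and the ordinary direct reading is appropriate.

1. Make sure that each pellet is fully redispersed, so that the aliquot represents the tube.
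2. Use readings taken with equal well volumes and one gain setting, at about 490 nm excitation and 520 nm emission, with HEPES as the blank.
3. Confirm with a few dilutions of the stock that the readings fall in the linear range, as the first equation requires.
4. Write recovery as collected mass over starting mass, which is (C for the pellet × final volume)/(C for the stock × starting volume).
5. Substitute C = (F − B)/k. Because both k and the volumes are equal, recovery = (pellet signal − blank)/(stock signal − blank).
6. Calculate this for each tube, average within each spin time, and compare the difference with the scatter between tubes.

The technician can report those fractions as they stand, with no digestion or brightness correction, and choose the shorter spin if it recovers enough material for her purpose.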